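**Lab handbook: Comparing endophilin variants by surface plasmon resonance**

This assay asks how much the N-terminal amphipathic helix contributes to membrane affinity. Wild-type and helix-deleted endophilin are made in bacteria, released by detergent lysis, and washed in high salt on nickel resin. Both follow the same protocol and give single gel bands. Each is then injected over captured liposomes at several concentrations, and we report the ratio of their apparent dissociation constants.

1. **Test each protein stock for lipid before booking the instrument.** Prepare chloroform and methanol extracts, including one of buffer alone. Use mass spectrometry to seek cardiolipin, phosphatidylglycerol, phosphatidylethanolamine and leftover lysis detergent. Salt does not break hydrophobic contacts, so the helix may arrive holding bacterial lipid that the mutant lacks. Identical handling and single bands cannot show that the stocks are equivalent.

2. **Put a number on the load.** Wash the organic phase and assay its phosphorus, which keeps nucleotide out of the count. Establish recovery with a lipid spike and sensitivity with a standard curve. Calculate r = recovery-corrected moles of phospholipid / moles of dimer, allowing for cardiolipin's two phosphorus atoms.

3. **Look at both proteins without liposomes.** By atomic force microscopy, clusters that fuse or flatten into patches 4–5 nm thick suggest lipid. A protein domain occupies about 1.2 nm³ per kDa before tip broadening. Neither regular spacing nor absence from the mutant identifies a feature, because cargo follows its binding site.

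4. **Strip any loaded stock.** While the protein is still tagged and immobilized, rinse it with CHAPS, then elute and dialyze. Treat its comparison partner likewise. Check detergent removal, r and dimer integrity, since detergent or damage would also alter the sensorgrams.

5. **Image again, then restore lipid to an aliquot.** Disappearance from intact protein followed by reappearance is strong evidence that the clusters were lipid.

6. **Compare affinities only when r is low and similar.** Ideally, it should be below the number of binding sites per dimer. Preoccupied sites could weaken wild-type binding and make the deletion look milder than it is. That effect is untested, so inject stripped and unstripped protein to see whether the fitted constant moves.

These are standard procedures, but validate the extraction and wash for endophilin before relying on them.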